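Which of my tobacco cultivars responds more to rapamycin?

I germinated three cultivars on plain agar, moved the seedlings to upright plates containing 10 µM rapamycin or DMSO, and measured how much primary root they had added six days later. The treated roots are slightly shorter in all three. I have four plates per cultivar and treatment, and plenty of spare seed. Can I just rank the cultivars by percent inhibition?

I would first find out how long the drug acts. On agar, inhibition by 10 µM rapamycin can disappear within a day or two, possibly because it precipitates. Four subsequent days of normal growth would push all your cultivars towards the same small percentage.

Repeat on fresh plates with matched DMSO. Dot each tip's position on the plate back at transfer and every 24 hours, then scan with a ruler on day six and measure between dots. For each cultivar and day, calculate:

R = mean growth that day on rapamycin / mean growth of that cultivar that day on DMSO

Avoid cumulative lengths, which hide recovery. Plot R, using replicate plates for error bars. If it climbs towards 1, rank all cultivars over the same early window, probably days one and two, and report recovery time separately. Test the cultivar-by-treatment interaction on log growth in that window, accounting for plate.

The evidence for fading is limited and comes from Arabidopsis, so your curves must settle it for tobacco. If they show steady inhibition, your totals are usable.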